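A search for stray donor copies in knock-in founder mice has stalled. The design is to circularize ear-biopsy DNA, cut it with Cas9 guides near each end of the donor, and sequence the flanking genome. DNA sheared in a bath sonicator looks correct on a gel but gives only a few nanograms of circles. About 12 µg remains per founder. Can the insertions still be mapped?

Replace the sonicator with enzymatic fragmentation before taking another biopsy. Circle recovery can rise to several percent, so a few micrograms may supply a reaction. Sheared ends may ligate badly, which a gel would not reveal. That cause is unproven and the gain is not well replicated, so try one founder first.

Digest 3.5–4 µg in EDTA-free buffer to about 300 bp, setting the time on spare DNA. End-repair, A-tail, add uracil-containing stem-loop adapters, and treat with lambda exonuclease and exonuclease I. Follow with USER enzyme and polynucleotide kinase, circularization at 5 ng/µL, and Plasmid-Safe DNase.

Recovery is circle mass over input mass. Each founder needs 250 ng per reaction, controls included, divided by that recovery. Resample only animals whose stock falls short.

Cut 250 ng of circles in 100 µL with 90 nM each of Cas9 and donor guide, sequence, and map the flanks. Verify hits by junction PCR, as more than half may fail. Repeats and long homology arms can defeat short reads, and copies lacking the guide sites go undetected.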